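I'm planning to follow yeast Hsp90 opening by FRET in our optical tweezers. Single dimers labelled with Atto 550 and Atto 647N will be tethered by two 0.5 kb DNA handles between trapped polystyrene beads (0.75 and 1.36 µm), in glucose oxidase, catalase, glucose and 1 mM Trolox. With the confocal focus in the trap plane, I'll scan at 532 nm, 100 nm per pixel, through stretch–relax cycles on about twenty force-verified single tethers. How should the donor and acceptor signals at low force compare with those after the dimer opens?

If the dyes are close in the closed dimer, opening should lower acceptor emission and raise donor emission. Whether you can see that depends on the geometry. Each 0.5 kb handle is only about 170 nm long, so the bead surfaces will be at most roughly 350 nm apart before opening, and closer at low force.

Your confocal spot is roughly 300 nm wide, so its edges will overlap both beads when it is centred on the protein. Polystyrene beads, with their coatings and any other labelled molecules bound to them, can easily outshine a single dye. Even a small fraction of that light would compete with your signal, and 100 nm pixels do not improve the optical resolution. Stretching also moves the beads away, changing the background in step with force and potentially imitating a FRET change.

The dyes will also sit only about 0.5 µm from the nearer trap centre, within the fringe of an intense infrared beam. Excited dyes can absorb that light and bleach rapidly. Scavengers and Trolox help with oxygen and triplet chemistry but do not remove this route. Bead background is probably the larger problem, with bleaching compounding it, and force verification checks neither.

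I would expect bead-dominated fluorescence in both channels, with no reliably resolved donor rise and acceptor fall, even when the force trace shows opening. Use handles of roughly 3–5 kb each, giving a gap of about 2–3 µm, and accept some loss of mechanical resolution. Confirm a separate spot with single-step bleaching, and check the background with dye-free tethers, before interpreting FRET.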